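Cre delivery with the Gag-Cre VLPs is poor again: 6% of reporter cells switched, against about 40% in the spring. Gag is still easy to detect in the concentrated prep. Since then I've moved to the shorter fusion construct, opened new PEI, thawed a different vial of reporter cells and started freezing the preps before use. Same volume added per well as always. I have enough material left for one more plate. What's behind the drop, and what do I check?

My best bet is freezing, especially if the preps are in plain PBS or have been thawed more than once. Damaged particles lose entry activity while the Gag band stays the same. The shorter construct is a close second, because it may package less Cre or have lost a protease cleavage site or nuclear localisation signal. If the shortening removed part of Gag, especially capsid, it may also assemble poorly. Such Gag can still give a strong pellet band, probably by being shed on membrane fragments. New PEI could have reduced yield or envelope expression, which an easily detectable Gag band won't exclude. The reporter vial is least likely, but easy to test.

Before using the plate, check the construct map and blot a little prep for Gag, Cre and your envelope protein (presumably VSV-G), alongside spring material if any survives. Less of everything suggests production, less Cre per Gag or missing free Cre suggests the construct, and low VSV-G suggests the transfection mix or that plasmid.

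If you can, make small fresh batches of both constructs in parallel, so the plate can compare these in duplicate:

1. Test the short construct fresh and after one freeze and thaw, from the same batch. A loss here implicates freezing.
2. Test the original construct fresh, matched for Gag. If only this works, go back to it. Before investing more in a version missing part of Gag, check its producer cells for spherical buds by thin-section EM.
3. Run your current prep at the usual volume and three times that. A proportional rise means you can compensate with dose, though it won't identify the cause.
4. Transfect the reporters with a Cre plasmid, ideally alongside the old cell stock. Poor switching despite good transfection points to the cells.
5. Include untreated cells for background.

Keep cell density and readout time as in spring. If both fresh batches are weak and the reporters respond, titrate the new PEI at 2:1, 3:1 and 4:1 by mass with a GFP plasmid.

If you just need delivery working, use the original construct, kept at 4 °C and used within a couple of days. For longer storage, snap freeze single-use aliquots in 5 to 10% sucrose and keep them at minus 80.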